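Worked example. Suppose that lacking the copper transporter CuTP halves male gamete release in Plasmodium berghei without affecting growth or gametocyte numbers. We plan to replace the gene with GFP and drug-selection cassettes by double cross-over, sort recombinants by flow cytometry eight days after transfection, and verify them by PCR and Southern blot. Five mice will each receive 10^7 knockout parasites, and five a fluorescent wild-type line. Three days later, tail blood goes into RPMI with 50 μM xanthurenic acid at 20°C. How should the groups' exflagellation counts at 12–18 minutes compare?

I start with what sets an exflagellation count: the number of mature male gametocytes in the blood and the fraction that activate and put out motile gametes. With equal inocula and no effect on growth or gametocyte numbers, both groups should carry similar numbers of males on day three. Cooling to 20°C with 50 μM xanthurenic acid is a sound trigger, and 12–18 minutes covers the usual peak.

Could transfection and selection give me a line with an unrelated fertility defect? Blood passage doesn't select for sexual competence, and PCR and Southern blotting wouldn't reveal a distant mutation. But to halve the count by itself, even a completely sterilising defect would have to occur in about half the parasites. Sorting at eight days leaves little time for such a variant to spread, and normally recovers descendants of several integration events, so one unlucky founder is unlikely to dominate. The familiar passage defect, loss of gametocyte production, would also show on a smear. An independent line or complementation would strengthen the attribution, but I see no reason to change the prediction.

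I also wonder whether counting centres captures the defect, since a male releasing four gametes instead of eight could still score as one centre. To hide the effect, though, nearly all the loss would have to come from fewer gametes per cell, with the fraction of responding males unchanged. Nothing given points to that, and exflagellation centres are the usual measure of male gamete release.

I therefore expect the knockout group to show about half as many exflagellation centres as the fluorescent wild type, with similar parasitaemia and gametocytaemia. At matched red-cell density, if the controls averaged 20 centres per field, I would expect roughly 10 in the knockouts.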